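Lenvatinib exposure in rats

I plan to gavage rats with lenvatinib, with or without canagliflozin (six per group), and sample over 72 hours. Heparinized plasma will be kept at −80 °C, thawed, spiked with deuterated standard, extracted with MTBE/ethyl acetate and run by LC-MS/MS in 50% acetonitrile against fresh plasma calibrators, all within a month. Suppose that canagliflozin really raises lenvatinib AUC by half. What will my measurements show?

An extraction assay like this relies on the drug surviving in plasma, partitioning reproducibly and ionizing in proportion to its standard. I want to check whether lenvatinib in rat plasma meets those conditions.

Stability comes first, because rat plasma has much more carboxylesterase activity than human plasma, and heparin does nothing to stop it. Fresh calibrators and a standard added after thawing would not correct for earlier losses. But lenvatinib has no ester. Its urea, primary amide and aryl ethers should be stable through ordinary handling and a month at −80 °C. Even a small proportional loss would cancel between groups. To erase the effect, the combination samples would have to lose an extra third of their drug, and I see no mechanism for that.

Next I consider recovery. Lenvatinib is highly protein bound, but organic extraction releases it, and the deuterated standard tracks both extraction and ionization. It should also be adequately soluble in 50% acetonitrile at these concentrations. I will be measuring total plasma drug, which is what AUC normally refers to.

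Could canagliflozin itself add signal, given that only one group has it? Its protonated ion can lose water to give about m/z 427, the same nominal mass as protonated lenvatinib. However, it would also have to co-elute and yield the same fragment, normally m/z 370 from loss of cyclopropylamine, which canagliflozin lacks. That is very unlikely, and a canagliflozin-spiked blank would confirm it. Any ion suppression should affect drug and standard almost equally.

I expect my measurements to show the real increase, with lenvatinib AUC about 1.5 times as high in the canagliflozin group. Sampling for 72 hours should capture nearly all the exposure, given adequate early points around the peak. Six rats per group will leave some scatter around that ratio, but I see no reason for a systematic distortion.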